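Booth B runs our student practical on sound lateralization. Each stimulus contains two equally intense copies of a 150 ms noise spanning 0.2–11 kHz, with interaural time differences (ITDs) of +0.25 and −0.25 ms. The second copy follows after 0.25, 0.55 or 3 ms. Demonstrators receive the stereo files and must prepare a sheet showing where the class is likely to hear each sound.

1. Plot the lead-side gain, 2|cos(πf(D+T))|, and lag-side gain, 2|cos(πf(D−T))|, over the full bandwidth, using delay D and ITD magnitude T. Reading only 500–750 Hz would wrongly assign 0.55 ms to the lag.
2. Enter "lag" for 0.25 ms, since that ear is never weaker. Enter "lead" for both longer delays, since alternating level differences exert little pull.
3. To illustrate the overlap's bias, pass each channel through gammatone filters covering 0.2–1.5 kHz and take Hilbert envelopes and phases. Long-term phase looks neutral because it hides momentary changes.
4. Divide interaural phase by 2πf to obtain instantaneous ITDs.
5. Convert each envelope's slope to a z-score using its overlap mean and standard deviation. Multiply the ears' weights, 1/(1+exp(−z)), to emphasize rises, when ITDs tend toward the lead.
6. Average weighted whole-stimulus ITD histograms across bands and about 100 noises, since single noises vary. Look for leadward shift and skew.
7. Confirm that weighting leaves independent noises unshifted, to catch coding errors. Present the weighting as a plausible explanation, since the mechanism remains unproven.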